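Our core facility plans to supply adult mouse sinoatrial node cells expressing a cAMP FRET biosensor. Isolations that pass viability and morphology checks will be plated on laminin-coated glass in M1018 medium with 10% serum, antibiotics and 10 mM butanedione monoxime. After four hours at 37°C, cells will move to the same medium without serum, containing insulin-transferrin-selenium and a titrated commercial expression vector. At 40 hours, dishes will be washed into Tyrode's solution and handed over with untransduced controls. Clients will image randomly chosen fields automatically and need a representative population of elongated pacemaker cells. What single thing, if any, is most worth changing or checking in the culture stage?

We have essentially a ventricular myocyte recipe here, so let's see how well it suits pacemaker cells. Laminin and a short spell in serum should support attachment, while serum withdrawal limits fibroblast growth and dedifferentiation. The vector is titrated, and untransduced dishes will help expose its toxicity. Those controls share the medium, however, and our viability and morphology checks come before plating, so neither protects us against deterioration in culture.

Healthy ventricular cells lie still unless stimulated, leaving butanedione monoxime relatively little contraction to suppress. Sinoatrial cells fire spontaneously, so we are asking the same drug to protect them through 40 hours of potential activity. It is a weak myosin inhibitor, and at 10 mM it also affects ion channels and calcium handling. Washing into Tyrode's should reverse much of its acute action, but will not restore cells that have rounded up or detached.

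Could we tolerate those losses? Someone choosing cells by eye might find enough good ones, but our clients will sample random fields. Filtering the images by shape would still leave them with a possibly unrepresentative minority of survivors.

That points us towards a more potent and selective myosin inhibitor. Blebbistatin is the usual alternative, although its advantage in preserving sinoatrial morphology rests here on mechanism and partial recollection, and labs have reported mixed results. It is also fluorescent and phototoxic under blue light, so any residue could disturb a cyan/yellow FRET measurement. Para-aminoblebbistatin largely avoids those optical problems.

The risk most worth acting on is therefore that butanedione monoxime will fail to keep enough cells elongated. We should plan to replace it with para-aminoblebbistatin in both media, first splitting a few isolations between the two inhibitors and comparing, in random fields at 40 hours, the fraction of plated cells that remain elongated and resume beating after washout.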